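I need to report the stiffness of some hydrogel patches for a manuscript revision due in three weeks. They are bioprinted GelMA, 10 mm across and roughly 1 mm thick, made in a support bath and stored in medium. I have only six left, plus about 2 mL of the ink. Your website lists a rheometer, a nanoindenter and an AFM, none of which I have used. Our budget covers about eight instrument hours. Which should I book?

Book the nanoindenter, provided it has a soft-sample probe and works in liquid. It leaves your patches intact, tolerates uneven thickness and gives a Young's modulus with little training.

1. Ask staff about a spherical tip of roughly 50 to 100 µm radius, suited to gels from a few hundred Pa to 20 kPa.
2. Cast a few practice discs from about 0.5 mL of ink, and spend two hours learning on those. Don't report them as patch stiffness or choose the probe from them alone, because GelMA printed in a gelatin particle bath can be over ten times softer.
3. Use four hours for the patches, keeping two in reserve. Anchor each at its edges, submerge it in its storage medium, since PBS can change the swelling, and hold the temperature constant, ideally at 37 °C.
4. Indent 10 to 15 spots per patch, about 5 to 10 µm deep, and fit with the Hertz model. Coating the tip with BSA reduces sticking.
5. Report the mean and standard deviation of the six patch averages, with tip size, speed, temperature and storage time. Call it a local modulus, since the bulk value may differ if the patches are porous.

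Choose the rheometer instead if the reviewer wants bulk or viscoelastic properties, or if the indenter cannot handle soft gels. Use 8 mm punches, a rough plate, 1% strain and 1 Hz. The AFM is worth its slower learning curve only if you need stiffness at the scale of single cells.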